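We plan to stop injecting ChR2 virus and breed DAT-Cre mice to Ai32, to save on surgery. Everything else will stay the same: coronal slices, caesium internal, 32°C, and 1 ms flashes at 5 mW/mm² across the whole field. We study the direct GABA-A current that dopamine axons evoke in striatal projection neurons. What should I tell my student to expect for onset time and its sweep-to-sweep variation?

Your change affects the step that launches the response, while leaving the later steps in place. When an early step in a chain becomes slower but remains dependable, the whole chain finishes later by a steady amount. Variation grows only if that step also becomes erratic.

The launching step for you is light bringing axons to threshold, which presumably takes longer in Ai32 because there is less opsin. Release and receptor opening are common to both preparations, and summing over many axons may smooth what variation remains. A student who expects later to mean noisier, perhaps twice as noisy, will overestimate the jitter, and might shrug off ragged onsets that really signal a failing lamp.

Tell them to expect a longer mean latency and about the same low jitter as with virus. The evidence is modest, so a small difference in jitter remains possible, and the size of the delay needs a pilot. Have them flash every 30 seconds, mark onset in every sweep before any averaging, and take each cell's mean and standard deviation. They should plot latency against sweep number, since drift inflates jitter. If onsets do scatter or responses fail, they should vary the light power to test for marginal stimulation. Keep the new latencies in their own group, apart from the viral ones.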